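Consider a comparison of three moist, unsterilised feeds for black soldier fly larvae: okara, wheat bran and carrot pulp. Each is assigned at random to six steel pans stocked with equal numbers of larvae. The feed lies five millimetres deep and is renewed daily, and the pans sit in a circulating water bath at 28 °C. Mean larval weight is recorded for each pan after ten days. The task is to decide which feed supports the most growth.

Compare the feeds by one-way analysis of variance, with pans as replicates, and report pairwise differences with Tukey confidence intervals.

More would be needed if the feed were held in bulk. A deep, moist mass traps microbial and larval heat, so diets can pass through very different temperatures before converging at harvest, and core readings are required throughout. Here, a few millimetres of feed on steel sheds that heat readily to the circulating water. No hot core can develop, and the weight differences can be read as feed effects at a common temperature.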